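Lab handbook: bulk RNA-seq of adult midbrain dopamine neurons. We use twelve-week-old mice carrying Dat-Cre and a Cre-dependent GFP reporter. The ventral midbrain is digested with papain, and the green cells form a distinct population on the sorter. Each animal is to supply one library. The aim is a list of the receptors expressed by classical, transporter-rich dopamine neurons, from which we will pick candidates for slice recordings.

A bulk library averages every cell in the tube, so its meaning depends on what the reporter labels. Trouble arises with Pitx3-eGFP, which also marks Dat-low neurons, about half of them non-dopaminergic. These can dominate an adult sort, making a second identity marker necessary. Our GFP depends on Dat-Cre, which largely spares those neurons, so the ordinary single-colour sort is appropriate.

1. Gate on scatter and singlets, because debris and attached cells bring in foreign RNA.
2. Keep live, nucleated cells, because damaged cells give poor libraries.
3. Set the GFP threshold with a reporter-negative littermate, so that autofluorescent cells stay out.
4. Pool the green cells from each mouse in one tube of lysis buffer, keeping animals separate to preserve biological replication.
5. Stain a spare aliquot of intact sorted cells for TH as the routine purity check, since any sort can carry over bystanders.
6. Sequence the pools and list the receptors. Record that the cells were selected with Dat-Cre, so readers know that Dat-low dopamine subtypes are largely omitted.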